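Movement assays are meant to find drugs that kill young liver flukes. Yet a motionless fluke may merely be paralysed, with intact membranes and working enzymes days later. Counting it as dead inflates the drug's success, so killing must be confirmed separately with a viability stain.

The general difficulty is that a sign which accompanies an outcome can also occur without it. When the outcome requires more than the sign does, scoring the sign gives too many successes.

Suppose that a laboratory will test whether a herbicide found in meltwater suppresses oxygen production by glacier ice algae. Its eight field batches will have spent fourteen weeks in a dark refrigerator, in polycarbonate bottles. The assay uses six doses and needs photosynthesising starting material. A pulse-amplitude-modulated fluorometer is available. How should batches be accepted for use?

The tempting criterion, dark-adapted Fv/Fm, corresponds to the fluke's stillness. It is quickly scored, but reports only the potential efficiency of photosystem II, whereas oxygen production needs continuing electron flow. Inactive batches could be admitted, leaving the herbicide nothing to suppress and making it seem harmless. A viability stain would not settle this case, since a living cell need not be photosynthesising.

After prolonged storage, ice algae can retain a field-typical ratio of about 0.5 with no detectable electron transport. Acceptance should therefore rest on a rapid light curve. Dark-adapt each batch for at least five minutes, then apply nine 20-second steps reaching about 3,500 µmol photons m⁻² s⁻¹. Admit only batches with measurable transport, and record their maximum rate against the value at collection. Label any batch tested by ratio alone "variable fluorescence present, activity not established".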